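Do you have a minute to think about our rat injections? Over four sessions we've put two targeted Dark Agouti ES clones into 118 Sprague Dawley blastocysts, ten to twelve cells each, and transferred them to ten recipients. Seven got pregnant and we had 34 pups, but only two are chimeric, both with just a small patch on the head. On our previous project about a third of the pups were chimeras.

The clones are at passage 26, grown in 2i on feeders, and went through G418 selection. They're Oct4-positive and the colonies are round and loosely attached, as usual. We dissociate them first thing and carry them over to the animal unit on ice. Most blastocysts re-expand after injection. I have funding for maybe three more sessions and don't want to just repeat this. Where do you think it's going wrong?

I'd suspect the clones, most likely aneuploidy after 26 passages and selection, which Oct4 and morphology won't reveal. Your re-expansion and pregnancy rates argue against injection or transfer problems.

- Before injecting again, count 30 to 50 spreads per clone and test for mycoplasma. Aim for at least 70% with 42 chromosomes, then confirm by G-banding.
- If they fail, use earlier vials or other clones, or pick euploid subclones. Changing CHIR99021 supplier may also raise aneuploidy, so if you've switched since the last project, grow these in the original product.
- If they pass, suspect hours on ice, and dissociate fresh batches within an hour of injection.

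Split the next session between your best clone and early parental cells. If only the parentals contribute, retarget those. If neither does, check your 2i and try the previous project's cells. Meanwhile, breed both chimeras, since weak ones occasionally transmit.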